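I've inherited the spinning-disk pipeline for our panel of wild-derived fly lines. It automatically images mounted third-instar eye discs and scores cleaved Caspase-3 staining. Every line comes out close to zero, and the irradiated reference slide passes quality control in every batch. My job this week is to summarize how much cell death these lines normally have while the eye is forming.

First I should stain untreated siblings with anti-cleaved Dcp-1 at 1:200 and measure the positive fraction of the eye field anterior to the furrow. Caspase-3 can miss ordinary death while displaying radiation damage beautifully, so passing quality control doesn't establish baseline sensitivity, whichever microscope I use. Dcp-1 may uncover a band of dying progenitors just ahead of the furrow. I can't count on that, since labs disagree and nobody knows why, so I need to see it in our lines. If both stains are empty, I'll write "little detected with either marker" and leave open whether cells are dying.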